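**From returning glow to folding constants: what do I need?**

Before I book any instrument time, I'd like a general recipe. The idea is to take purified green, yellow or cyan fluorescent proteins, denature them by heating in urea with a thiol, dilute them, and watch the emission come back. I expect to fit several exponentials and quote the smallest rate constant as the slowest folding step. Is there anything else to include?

**Best answer**

Run a dithionite-reduced aliquot of every protein, and compare its recovery rate with your smallest constant. That aliquot measures oxidation, which limits how fast a chromophore matures into its fluorescent form. Maturation rates span about tenfold, so each variant needs its own.

In a superfolder-derived GFP and its colour variants, your treatment leaves roughly 10–20% of the recovery proceeding at the maturation rate. Whether others, such as EGFP, behave likewise remains open. If yours do, you could quote a folding rate several times too low.

Give 5 µM protein your normal heating, with 5 mM dithionite included. Dilute this and the ordinary sample 100-fold into aerated buffer at 25 °C. Measure every 25 seconds for two hours, extending if necessary, and correct with buffer and undenatured controls.

Fit the reduced sample to F = A[1 − exp(−kt)]. Fit the ordinary one to two or three such terms with floating rates, keeping the simplest adequate model.

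If its slowest rate differs from k, rule out aggregation and drift, then analyse normally. If maturation overlaps folding, leave that phase unassigned. If a well-separated phase matches k, call it probable maturation, say whether your yield includes it, and quote the next rate as your slowest folding step.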